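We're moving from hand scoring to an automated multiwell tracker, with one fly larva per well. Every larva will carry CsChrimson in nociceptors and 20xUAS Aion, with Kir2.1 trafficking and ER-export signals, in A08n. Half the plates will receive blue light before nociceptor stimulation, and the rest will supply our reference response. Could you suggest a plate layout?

Switch to 5xUAS Aion first, as it is sufficient to silence A08n. Your 20xUAS construct weakens the response even without blue activation, so your reference plates would already be impaired.

Mix driver-only and effector-only larvae among the experimental wells on every plate, all with CsChrimson and retinal. Compare genotypes on the unactivated plates first. If they differ, shield against stray light, apply 595 nm closing light and rerun. Keep the better shielding if behavior recovers, and otherwise try reducing expression and recheck. When baselines agree, confirm inhibition and recovery, then start collecting data.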